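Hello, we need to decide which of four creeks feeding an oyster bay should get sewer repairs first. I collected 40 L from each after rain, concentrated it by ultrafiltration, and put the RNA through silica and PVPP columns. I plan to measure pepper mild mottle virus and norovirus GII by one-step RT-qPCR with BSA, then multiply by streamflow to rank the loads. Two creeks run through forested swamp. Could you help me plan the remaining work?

Change the master mix before ranking anything. Swamp water is rich in humics, which both columns can miss. With BSA alone, your most polluted creek could look cleanest.

First, include **25 ng/µL T4 gene 32 protein** as well as 400 ng/µL non-acetylated BSA. For one hundred 25 µL reactions, that means 6.25 µL of 10 mg/mL gene 32 protein and 50 µL of 20 mg/mL BSA. Use this for standards too. The extra protein seems to help reverse transcription and can bring Ct forward several cycles, enough to reorder your creeks. Don't substitute betaine or GC enhancers, which can make these reactions fail.

Second, confirm the gain, because the data are sparse and labs disagree. Run RNA-spiked swamp extracts and water in triplicate with each protein, both and neither. Keep whichever mix fails least and lags least.

Third, spike every extract with each target, allowing for native virus. Beyond about two cycles of delay, repurify or dilute, remembering that tenfold dilution costs about 3.3 cycles.

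Finally, multiply the accepted concentrations by flow. Leave any creek with an inhibited negative unranked.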